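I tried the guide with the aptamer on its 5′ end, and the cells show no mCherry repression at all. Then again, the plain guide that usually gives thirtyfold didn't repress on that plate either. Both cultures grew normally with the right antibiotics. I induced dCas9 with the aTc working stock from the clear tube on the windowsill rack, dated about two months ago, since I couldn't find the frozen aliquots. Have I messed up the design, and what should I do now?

Your design is probably fine, and the likeliest culprit is the aTc. It breaks down in light, so two months in a clear tube on a windowsill could easily have left it inactive. Since your usual thirtyfold guide failed too, this plate tells you nothing about the aptamer yet. Normal growth fits, because the cells would simply have made little or no dCas9.

Make fresh stock from powder, or borrow an aliquot that has been kept frozen and dark. A convenient stock is 100 µg/ml in 50% ethanol, stored in foil-wrapped aliquots at −20 °C. Use your usual final concentration, or 100 to 200 ng/ml if you need a starting point for E. coli, and shield the cultures from light.

Repeat from fresh colonies with the plain guide, the aptamer guide and a nontargeting control, each in triplicate with and without fresh aTc. Add the plain guide with the old stock, which tests the explanation in the same run. Induce when you dilute the cultures and allow at least five or six doublings, because existing mCherry is stable and has to be diluted by growth. Compare fluorescence per OD after subtracting the background from nonfluorescent cells.

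If fresh aTc restores the plain guide, discard the windowsill tube and trust the comparison. If neither guide works, check the dilution and reader settings, particularly detector saturation, then restreak from the freezer or retransform with verified dCas9 plasmid. Antibiotic resistance doesn't guarantee that dCas9 is intact.

Only if the plain guide works and the aptamer guide still fails would I revisit the design. Extensions at the 5′ end can pair with the spacer or weaken activity, so sequence the construct and check its predicted fold. You could then try a short unstructured linker, but I'd favour moving the aptamer into the scaffold's tetraloop, which generally tolerates insertions well. Where the aptamer is meant to switch the guide, test with and without its ligand before changing anything.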